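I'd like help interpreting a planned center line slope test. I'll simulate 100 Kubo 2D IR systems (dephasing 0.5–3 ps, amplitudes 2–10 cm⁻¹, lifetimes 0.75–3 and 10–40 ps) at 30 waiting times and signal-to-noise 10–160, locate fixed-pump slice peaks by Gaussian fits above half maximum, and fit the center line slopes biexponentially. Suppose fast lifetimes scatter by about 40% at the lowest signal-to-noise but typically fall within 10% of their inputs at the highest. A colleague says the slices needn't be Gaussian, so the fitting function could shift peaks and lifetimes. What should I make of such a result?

Your colleague is right that the slices need not be Gaussian. Dephasing times of 0.5–3 ps correspond to Lorentzian widths of roughly 21–3.5 cm⁻¹, comparable to your inhomogeneous widths, so many slices will have a mixed shape. However, you use the Gaussian only to locate the peak. For a symmetric slice sampled evenly about its maximum, the wrong shape gives the wrong width but the right center. Fitting above half maximum also excludes the wings, where the mismatch is greatest.

Asymmetry can shift the center, whether it comes from slices away from the line center or from overlap with the excited-state absorption. To alter a lifetime, though, that shift must vary with both pump frequency and waiting time in a way that changes the shape of the decay. A constant offset leaves the slope unchanged, and a constant scaling of the slope changes only the fitted amplitudes. Some residual distortion is possible, but your comparison with known inputs already includes it. A large fitting bias would persist as noise fell, whereas your errors shrink to within about 10%.

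The center line slope is also only an approximation to the normalized frequency correlation function, and is least reliable when the fast component approaches motional narrowing. Your smallest amplitude and shortest lifetime give a product of about 0.3 in angular units, so a few systems in that corner may be recovered poorly. That would not overturn the typical performance.

I would take the result at face value: the procedure typically recovers fast lifetimes to about 10% at a signal-to-noise of 160, and the 40% scatter at 10 mainly reflects noise amplified by the biexponential fit. Any bias from Gaussian peak fitting is unlikely to exceed roughly that 10% for typical systems in this range. Running the same systems without noise would quantify the remaining systematic error, but your conclusion does not depend on it.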